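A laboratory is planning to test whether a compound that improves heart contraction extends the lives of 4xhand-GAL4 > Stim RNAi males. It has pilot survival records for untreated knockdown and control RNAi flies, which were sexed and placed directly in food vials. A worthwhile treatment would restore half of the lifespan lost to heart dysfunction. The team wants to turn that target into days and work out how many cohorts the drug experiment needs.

Deaths in these vials arise from ordinary aging, from the weakened heart, and from a hazard associated with damaged wings. The driver probably disrupts the wing hearts, where hand is also expressed, leaving torn or blistered wings that may trap flies.

Let L be the control median lifespan, H the days lost through the heart, and W the further days lost through the wings. As approximate bookkeeping, the pilot measures

D(winged) = L − (L − H − W) = H + W.

The control cannot cancel W because its wings are normal. Now remove the wings from both genotypes, at a cost of c days that we assume is shared:

D(wingless) = (L − c) − (L − c − H) = H.

This is why controls must be clipped too. It also follows that W = D(winged) − D(wingless).

The treatment target is δ = H/2. For 80% power at a two-sided 5% level, the number of cohorts per arm is roughly n = 16s²/δ², where s is the standard deviation of cohort medians. Since D(winged) can be about 2.5 times H, using it would give about one sixth of the required cohorts at the same s.

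The inputs therefore need a new pilot.

1. Collect males on eclosion day, count age from then, and record wing damage without selecting on it.
2. That day, clip both wings from knockdowns and controls under matched, brief CO₂. Keep winged groups in parallel.
3. After recovery, house up to ten per vial at 25 °C, transferring and scoring dead and stuck flies every three days.
4. Obtain Kaplan–Meier medians from at least three independent cohorts of about 30 per group.
5. Calculate H, s and n from the wingless groups, using a t-based calculation if n is small. Clip every arm of the drug experiment too.

Equating the wingless deficit with H assumes no other tissue contributes, so cross-check survival and contractility with wing-sparing tinC-GAL4. The 2.5 figure rests on little evidence and cannot replace the new pilot.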